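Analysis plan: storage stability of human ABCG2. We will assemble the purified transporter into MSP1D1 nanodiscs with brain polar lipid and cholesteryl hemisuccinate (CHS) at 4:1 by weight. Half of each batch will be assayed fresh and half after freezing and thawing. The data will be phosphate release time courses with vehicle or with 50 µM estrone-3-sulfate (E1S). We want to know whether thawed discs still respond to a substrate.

The analysis depends on which way a substrate should move the rate. In this disc formulation, stimulation cannot be assumed for every substrate. Topotecan is transported, yet at 50 µM it lowers hydrolysis in these discs while raising it in liposomes. Had we been classifying a compound that lowered the rate, we would have needed a liposome retest and a measurement of its ATP-dependent uptake.

Our only test compound, however, is E1S at 50 µM. It stimulates human ABCG2 in these very discs despite their high basal activity, so the usual expectation holds and no liposome work is needed.

We will fit the linear part of each time course and express the slope per milligram of ABCG2. For each fresh or thawed sample, we will divide the E1S rate by that sample's vehicle rate. We will then compare these ratios within batches and report the absolute rates beside them, since a ratio can hide an overall loss of activity. Thawed discs with a ratio reproducibly above one will be scored as substrate-responsive.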